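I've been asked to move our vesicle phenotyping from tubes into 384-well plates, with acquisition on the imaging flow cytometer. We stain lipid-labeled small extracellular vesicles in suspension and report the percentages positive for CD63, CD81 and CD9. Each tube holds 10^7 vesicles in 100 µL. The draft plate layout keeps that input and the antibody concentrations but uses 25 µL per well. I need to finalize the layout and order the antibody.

I should compare 25 with 100 µL for each antibody before committing to these plates. At fixed concentration and vesicle number, the smaller reaction can leave only about a quarter of the CD63-positive percentage while CD81 and CD9 hold steady. The loss occurs during staining, so a different detector is no safeguard. Nor is calculated antibody excess, and doubling the concentration may not help.

In tubes, I'll cross both volumes with 2.5, 5, 10 and 20 µg/mL antibody and with 2.5 × 10^6 and 10^7 vesicles. After 45 minutes of mixing in the dark at room temperature, I'll remove free antibody on a 300 kDa filter and gate against isotypes at each concentration. I want the cheapest condition where more antibody, more volume and fewer vesicles all fail to raise the percentage positive. Intensity can stay flat while that percentage moves.

If CD63 is sensitive, I'll try 2.5 × 10^6 vesicles in 25 µL wells and require agreement with the large tubes. The evidence is narrow, so our own reagents must decide.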